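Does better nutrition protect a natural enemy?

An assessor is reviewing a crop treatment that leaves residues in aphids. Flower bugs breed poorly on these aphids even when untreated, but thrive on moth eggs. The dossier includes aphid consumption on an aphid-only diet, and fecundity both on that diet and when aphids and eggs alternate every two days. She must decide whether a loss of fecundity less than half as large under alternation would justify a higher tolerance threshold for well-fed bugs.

It would not, because halving the time probably cuts the dose by much more than half. Bugs fresh from rich food can mostly wait out two days, taking about a third of their usual ration of poor prey. Relative dose is roughly relative feeding rate multiplied by time available: 0.3 × 0.5 = 15%, assuming prey are eaten equally completely. Much less harm could therefore occur with unchanged tolerance. Since 0.3 is only thinly supported, request measured consumption under both diets, and keep exclusive feeding as the worst case.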